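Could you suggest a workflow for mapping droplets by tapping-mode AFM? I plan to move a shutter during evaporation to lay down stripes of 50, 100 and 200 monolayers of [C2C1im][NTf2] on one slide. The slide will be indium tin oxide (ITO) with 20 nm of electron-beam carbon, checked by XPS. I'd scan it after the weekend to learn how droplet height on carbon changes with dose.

A quick height curve could credit carbon with droplets that sit on ITO. Despite good initial XPS, 200 monolayers of this liquid leaves the support uncovered, going by SEM images that haven't been quantified. Inspect each stripe's gaps and edges by high-magnification SEM against dosed bare ITO and an identically handled, undosed coated slide. Confirm suspected openings with AFM step heights. If the undosed coating is open too, fix your preparation. Otherwise, drop the damaged doses and build your curve from the interiors of intact stripes, taking 100 monolayers as your starting upper limit.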